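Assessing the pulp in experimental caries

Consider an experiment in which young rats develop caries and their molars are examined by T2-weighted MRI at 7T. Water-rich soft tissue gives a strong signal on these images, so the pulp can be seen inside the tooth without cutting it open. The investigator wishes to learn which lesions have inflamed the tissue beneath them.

A bright horn alone neither demonstrates nor excludes pulpitis, because uninflamed horns in these animals are almost always bright. Begin by staging each lesion with micro-CT, then compare its MRI with identically acquired images of sound teeth of equal age. Brightness extending well past the normal horn beneath a deep unexposed lesion indicates inflammation. Around an exposure, heavily inflamed pulp instead appears dark. This visual assessment is serviceable, although its diagnostic accuracy is not established. Reserve it for locating advanced disease, and choose histology to detect early pulpitis or measure severity.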